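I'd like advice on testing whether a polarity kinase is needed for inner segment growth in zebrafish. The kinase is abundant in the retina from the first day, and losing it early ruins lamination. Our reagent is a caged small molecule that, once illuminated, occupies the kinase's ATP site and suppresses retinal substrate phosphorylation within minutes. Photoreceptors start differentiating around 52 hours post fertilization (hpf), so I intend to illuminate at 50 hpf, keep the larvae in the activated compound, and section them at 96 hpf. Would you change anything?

Your reagent acts on the kinase itself, and that settles the timing. Light activation needs a long head start when it releases a translation-blocking morpholino, because protein made earlier goes on working until it decays. With that kind of reagent, you would illuminate at around 30 hpf, nearly a day before differentiation. Your compound shuts down existing kinase within minutes, so there is no turnover to wait for. Keep 50 hpf. Moving earlier would only expose more of lamination to the inhibitor.

Run the experiment as you proposed, with illuminated vehicle controls and a group kept dark in the caged compound. Check substrate phosphorylation at 52 hpf and again near fixation to confirm that inhibition lasts.

At 96 hpf, verify that the layers are intact and count the differentiated photoreceptors. Then measure from the outer limiting membrane to the inner segment tip, and divide by the distance from the outer plexiform layer to that tip. A smaller fraction in treated larvae would support a late requirement, subject to the usual checks on inhibitor selectivity.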